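Disabling something is a weaker operation than removing it. A tail fused to a protein to cover its pairing surface can go on inhibiting after a key contact is mutated, probably because attachment holds it at high local concentration. The intended inert control is then fully effective.

Similarly, lamps in an MRI room can emit radio noise while dark, probably from electronics that remain powered. Against faint deuterium signals this matters, yet comparing on with off suggests that lighting is irrelevant. Both controls conceal a remainder.

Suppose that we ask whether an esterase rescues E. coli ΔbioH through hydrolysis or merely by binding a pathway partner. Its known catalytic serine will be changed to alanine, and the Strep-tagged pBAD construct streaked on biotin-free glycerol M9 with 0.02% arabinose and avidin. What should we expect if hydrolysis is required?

The mutant may grow anyway. Like the darkened lamp, it is presumed off, and like the tail, it is concentrated, here by roughly 50-fold induction. Cells require so little biotin that feeble hydrolysis can suffice, falsely supporting the binding model. The source of such leftover activity is unknown.

Deleting the protein would remove binding too, so lower its abundance instead. Compare mutant, wild type and empty vector on 0.2% glycerol without arabinose, and score there provided that the wild type complements and the vector fails. Growth seen only after induction is consistent with a lost nucleophile, and should not be reported as rescue without catalysis.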